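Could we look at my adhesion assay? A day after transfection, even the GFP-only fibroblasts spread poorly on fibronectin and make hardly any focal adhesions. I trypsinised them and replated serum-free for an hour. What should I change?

I'd change the harvest first. With serum-free replating, the likeliest problem is trypsin that was never properly stopped, or overdigestion that damaged the integrins. Use 0.05% trypsin-EDTA just until the cells loosen, stop it with soybean trypsin inhibitor at 0.5 mg/ml, and wash. Let the cells recover in suspension for 30 minutes at 37°C in serum-free medium with 0.5% BSA. That medium needs calcium and magnesium, as ordinary DMEM has.

The next suspect is transfection stress, which GFP-only cells experience too. If you see many rounded or floating cells before harvesting, halve the DNA and reagent, change the medium after four to six hours, and assay at 48 hours. Score moderate expressers, since the brightest often spread badly.

Then check the coating. Use a fresh aliquot of full-length fibronectin at 10 µg/ml in PBS for an hour at 37°C or overnight at 4°C, and block with 1% heat-denatured BSA for 30 minutes. Avoid vortexing the stock or letting the coverslips dry. The cell-binding fragment alone supports few focal adhesions because it lacks the heparin-binding region that engages syndecan-4.

One small experiment should separate these. Plate untransfected and GFP cells, each harvested the old and new ways, on freshly coated coverslips, and fix at 60 and 120 minutes. Rescue by the new harvest implicates trypsin, while failure only in the transfected cultures points to toxicity. If everything fails, try another fibronectin lot, and if they simply catch up by two hours, use that time. Add one coverslip with 10% serum as a positive control.

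Should the cells spread well but still lack adhesions, Rho activity may be low without serum. About 1 µM LPA for the last 15 minutes will test that, although it could mask your construct's phenotype in the real assay. If you use PEI and only transfected cultures still lack adhesions, try a lipid reagent, since PEI promotes proteoglycan internalisation and might leave less syndecan-4 at the surface. Fix with warm 4% paraformaldehyde and stain for paxillin, which shows small, young adhesions well.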